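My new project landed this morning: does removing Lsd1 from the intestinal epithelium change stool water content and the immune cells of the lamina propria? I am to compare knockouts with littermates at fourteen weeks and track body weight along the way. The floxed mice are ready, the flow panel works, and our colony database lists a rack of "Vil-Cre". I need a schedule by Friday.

All my readouts lie outside the mutant cell, so leftover normal epithelium could blunt every one. That makes the identity of "Vil-Cre" my biggest decision. The constitutive Robine line, Tg(Vil1-cre)20Syr, can leave something like 10-40% of the lining with LSD1, and the animals seem fine. With full deletion I should expect lighter mice and diarrhea. Using the rack unchecked could cost me months for a false negative.

I will trace the allele today and order JAX 021504 unless that is what we have. I will cross it to fl/fl, then put Cre-positive fl/+ offspring back to fl/fl. One pup in four should be a knockout, and another one in four a Cre-negative fl/fl control.

The first few knockouts go to histology before I add cages. I need LSD1 staining on Swiss rolls from duodenum, jejunum, ileum and colon, with stromal signal proving that the stain worked. PCR will not do, because a patchy gut also yields a deletion band. My escape score is stained crypts over all crypts counted, kept separate for each region and mouse. Nobody has established a harmless level, so I want almost none, and repeated patches will send me to another driver.

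Weighing starts by day 14 to catch the transition to chow. At harvest I will save tissue to rescore escape and stain lysozyme, since Paneth cells should be absent.

As a second test, I can give Villin-CreERT2 adults and their controls five daily gavages of 2 mg tamoxifen, then allow four weeks or more for old Paneth cells to go. That line needs its own validation, and its milder disease cannot replace the lifelong knockout.

Rescue by normal patches is likely but unproven, and other groups' results are mixed. I will check both deletion and phenotype here.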